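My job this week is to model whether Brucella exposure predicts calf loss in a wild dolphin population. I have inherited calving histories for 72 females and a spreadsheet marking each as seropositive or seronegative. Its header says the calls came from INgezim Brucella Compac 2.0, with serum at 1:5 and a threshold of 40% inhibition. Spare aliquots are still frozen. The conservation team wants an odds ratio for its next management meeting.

My odds ratio depends on that exposure column, and 1:5 is a livestock dilution. At that strength, around a fifth or more of unexposed dolphins can read positive, probably through nonspecific blocking. Putting those females in the exposed group would tend to hide a real association, so the serology comes first.

I will have the aliquots retested at 1:20, using 5 µL serum with 95 µL diluent and the same 40% threshold. Inhibition is 100 × (1 − sample optical density / negative control optical density). I cannot simply rescale the old readings.

To check the setting, I want duplicates at 1:5, 1:10, 1:20 and 1:40 from culture-confirmed dolphins and dozens of captive ones with earlier negative tests, no wild contact and no suggestive illness. The dilution I use must clear every negative while retaining the most positives, and 1:40 may sacrifice some.

Then I can fit the model, with confidence intervals. I will tell the team that 1:20 rests on limited evidence and may overlook weak or early responses.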